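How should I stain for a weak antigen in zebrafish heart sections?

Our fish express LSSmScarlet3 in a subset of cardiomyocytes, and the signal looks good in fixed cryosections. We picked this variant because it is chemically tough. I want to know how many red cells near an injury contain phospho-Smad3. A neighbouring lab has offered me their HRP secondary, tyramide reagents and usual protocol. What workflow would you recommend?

Check the borrowed protocol for a hydrogen peroxide incubation near the start, and take it out. It is there to block endogenous peroxidase, but even 0.3% for 15 minutes at room temperature can leave LSSmScarlet3 completely dark. Toughness against acid or denaturants does not imply tolerance of peroxide, and diluting the block from 3% to 0.3% will not make it safe. You could lose every red cell, or end up scoring only the brightest.

I would work in this order.

1. Try a secondary conjugated to a far-red dye, which avoids peroxide altogether. Start with three 5-minute PBS washes and an hour in 5% normal serum with 0.3% Triton X-100. Apply the primary, wash, and apply the secondary.
2. If phospho-Smad3 is too faint, try tyramide on spare sections with no peroxide block. Give one section tyramide but no HRP conjugate. This reveals whether endogenous activity, such as that from trapped blood, really interferes with scoring.
3. Keep development short and check the red signal afterwards. The reaction buffer typically contains 0.0015–0.003% peroxide, and survival at that level has not been established.
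4. If background forces you to block, photograph the reporter first and register those pictures to the stained ones. Alternatively, use an antibody validated against LSSmScarlet3, raised in a different species from your phospho-Smad3 antibody, and confirm that its epitope survives.
5. Before using the remaining hearts, image the same cells before and after the whole procedure at identical settings, with a buffer-only section alongside. Subtract background from both readings and divide the later by the earlier to get retention. Count the cells too, watching for dim ones that disappear.

The evidence is limited, and it gives neither a safe dose nor an exact loss for fixed heart tissue, so let that last check decide.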